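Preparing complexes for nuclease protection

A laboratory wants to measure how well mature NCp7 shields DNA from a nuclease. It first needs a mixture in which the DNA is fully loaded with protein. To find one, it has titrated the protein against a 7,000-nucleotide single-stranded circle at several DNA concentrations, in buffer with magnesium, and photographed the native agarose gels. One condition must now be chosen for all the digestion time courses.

The condition to look for gives a discrete band running ahead of free DNA. NCp7 bridges segments of the open coil, and the resulting shrinkage more than compensates for added mass and neutralized charge. Material near the well forms in a separate, slower step, when compact particles fuse. Choosing the most retarded sample would thus confuse protection by bound protein with poor access to the inside of an aggregate.

Begin by calculating absolute concentrations as well as ratios. Multiply the DNA concentration in ng/µL by three to estimate µM nucleotides. Compaction is greatest near one protein per 8–10 nucleotides, or about 0.30–0.38 µM protein for 1 ng/µL DNA.

Next, titrate through that range with 1 ng/µL circles in 100 mM NaCl and 1 mM magnesium at pH 7.4, for 30 minutes at 37 °C. Lowering the salt, leaving out magnesium or prolonging the incubation encourages aggregation. Linear strands do too, so inspect the protein-free control for them.

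Separate the samples on a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, and then stain. Mobility should rise with protein until an excess produces smearing. A slower discrete band suggests coating with little compaction, while an unchanged one must be judged from the whole series. Select the dose giving the fastest band without a trailing smear.

Verify the choice in two ways. Diluting both components of a smeared mixture should favour the fast band, and atomic force microscopy or light scattering should indicate individual compact particles in the selected mixture.

Finally, preserve that state during digestion. If more material is needed, increase the volume, because raising the concentration can cause aggregation even at the same ratio. Run a mock digestion without enzyme, in the final buffer and for the full time, and confirm that the fast band persists before interpreting any protection.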